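Two streams, one of diazonium salt and one of iodide, meet over graphite and coat it with a film nanometres thick. Slowing the flow helps at first, but then the film thins, probably because iodine lingers and captures the radicals that build it.

Isolated mitochondria can also hinder themselves. Fed α-ketoglutarate and malate, they later burn succinate slowly, probably because the product oxaloacetate collects and blocks the enzyme. Glutamate, which consumes it, gives higher rates. Both processes seem to be limited by their own uncleared products.

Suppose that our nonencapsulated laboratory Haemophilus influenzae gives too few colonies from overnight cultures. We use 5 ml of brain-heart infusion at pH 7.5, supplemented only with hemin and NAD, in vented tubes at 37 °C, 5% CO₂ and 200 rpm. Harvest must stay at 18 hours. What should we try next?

The tube retains waste as the slow channel retains iodine. Here the waste is acid, which probably costs live cells and could be mistaken for poor nutrition. With no flow to increase, the mitochondrial remedy is the closer model: supply something that consumes the product.

This organism happens to grow well from pH 9.0, giving about four times the viable count of pH 7.5 at 18 hours. The evidence covers one strain background, so confirm it in ours.

1. Autoclave and cool the broth, then adjust portions to pH 7.5, 8.5 and 9.0 with 1 M NaOH.
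2. Filter at 0.22 µm. Add hemin to 10 µg/ml and NAD to 2 µg/ml just before inoculating equally.
3. Plate dilutions at 18 hours, on three separate days.
4. Adopt the pH with the most survivors.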